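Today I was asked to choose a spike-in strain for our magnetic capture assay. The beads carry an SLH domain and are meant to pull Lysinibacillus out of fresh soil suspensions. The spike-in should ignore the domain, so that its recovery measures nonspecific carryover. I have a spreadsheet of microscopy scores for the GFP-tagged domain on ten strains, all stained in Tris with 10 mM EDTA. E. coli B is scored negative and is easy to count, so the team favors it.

I should restain all ten strains with and without EDTA before choosing any of them. The beads will meet native surfaces, and the spreadsheet describes cells whose lipopolysaccharide or S-layers may have been partly removed. If the domain binds something in those layers, my spike-in would be actively captured. I would call that carryover and overestimate the background in every sample.

E. coli is tempting because it lacks the textbook peptidoglycan-linked ligand, but SLH binding to its intact surface is possible. I have little evidence on how common that is, so I'll mark all the negatives unresolved and look.

Each washed culture gets two tubes with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, one also containing 10 mM EDTA. After one hour at 37°C and two washes, I'll compare intact cells against GFP-only controls.

Anything labeled while untreated is disqualified, however dark it goes with the chelator. I'll pick a strain that is dark in both tubes, then confirm in capture buffer that domain-coated beads recover no more of it than control beads do.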